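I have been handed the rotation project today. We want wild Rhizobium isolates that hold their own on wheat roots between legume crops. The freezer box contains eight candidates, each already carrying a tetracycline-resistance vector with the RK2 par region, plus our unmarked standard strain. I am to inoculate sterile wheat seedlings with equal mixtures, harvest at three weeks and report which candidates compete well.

Ordinarily I would count resistant colonies and assign the remainder to the standard, but that hands the standard every candidate cell that has dropped its plasmid. An evenly matched candidate with half its cells still marked would look three times worse than its rival.

I cannot rely on par to prevent this. Something like a quarter of wild isolates may shed such vectors, although the evidence is narrow and I have no figure for wheat. Stability in our standard would not vouch for these eight.

So I need each candidate grown alone without antibiotic, both for about 20 generations in broth and for three weeks on wheat. I will plate on plain medium and patch at least 100 colonies onto tetracycline. The root value matters most, because broth may not predict it.

If nearly all patches grow, ordinary counting will do. Otherwise I will fingerprint sensitive colonies from the mixed roots to learn whose they are. My fallback is an approximation: resistant count divided by the fraction retained on wheat, before any subtraction. Only then will I rank them.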